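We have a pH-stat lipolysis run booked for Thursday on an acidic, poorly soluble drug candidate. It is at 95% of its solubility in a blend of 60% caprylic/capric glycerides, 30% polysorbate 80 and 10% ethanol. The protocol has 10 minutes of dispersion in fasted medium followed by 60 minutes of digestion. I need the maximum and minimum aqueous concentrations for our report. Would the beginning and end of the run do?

Keep a sample from the last moment of dispersion, but take the other about 5 minutes after pancreatin goes in. Before digestion, the fine droplets resist a benchtop spin, so nearly all the drug can register as aqueous. Early digestion can drive much of it into a dense oil and precipitate. Some then comes back, so your final sample could badly overstate the minimum.

If you can fit in a pilot under Thursday's conditions, sample dispersion plus 5, 10, 15, 30 and 60 minutes, and use its lowest point. The default timing has been established for very few compounds.

Quench the digestion sample with lipase inhibitor as you collect it. Spin both samples at 9,800 g for 15 minutes at 37 °C, and leave the oil above the pellet undisturbed. Assay unspun aliquots too, and report 100 × aqueous / total, allowing for added enzyme and titrant. Expect the first value to be near 100% and the second much lower. If they aren't, look at the time course again.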